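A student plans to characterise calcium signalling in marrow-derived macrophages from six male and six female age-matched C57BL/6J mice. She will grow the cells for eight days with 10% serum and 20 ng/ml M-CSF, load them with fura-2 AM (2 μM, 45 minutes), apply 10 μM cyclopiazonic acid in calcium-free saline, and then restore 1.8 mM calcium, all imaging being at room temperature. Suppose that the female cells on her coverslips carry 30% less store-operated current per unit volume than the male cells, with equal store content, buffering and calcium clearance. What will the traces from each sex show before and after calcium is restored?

If the traces wrongly showed no sex difference despite normal baselines and store release, the likeliest hidden cause would be compression of the fura-2 signal during calcium re-entry. With a dissociation constant of roughly 0.2 μM, the dye would barely separate two responses that both reached several micromolar. Store-operated rises in macrophages are more usually hundreds of nanomolar, however, so the peaks may be somewhat compressed while the early slopes remain informative.

Macrophages also export fura-2 and sequester it in vesicles, where it would report the wrong compartment. Working at room temperature slows this, and ratioing largely corrects for dye loss. Hiding a 30% deficit would require severe or strongly sex-dependent sequestration, which nothing here suggests.

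Before calcium is restored, the traces should therefore overlap, with similar baselines and the same transient rise as cyclopiazonic acid lets the stores empty. Afterwards both should climb promptly, but the female cells should show an initial rate of calcium rise about 30% slower, followed by a lower peak and plateau. The difference in peak ratio need not be exactly 30%, because clearance, channel inactivation and the dye's response are nonlinear.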